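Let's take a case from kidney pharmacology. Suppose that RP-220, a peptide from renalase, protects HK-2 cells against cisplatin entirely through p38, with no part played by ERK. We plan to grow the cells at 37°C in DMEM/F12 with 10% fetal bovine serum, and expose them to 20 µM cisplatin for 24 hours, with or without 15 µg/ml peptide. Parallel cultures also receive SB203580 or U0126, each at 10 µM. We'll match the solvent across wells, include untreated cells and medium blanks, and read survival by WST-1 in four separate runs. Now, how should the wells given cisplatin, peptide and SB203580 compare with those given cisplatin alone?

The final absorbance begins with reducing equivalents made by living cells, which pass through an electron mediator to WST-1 outside the cell. The resulting formazan is soluble and stays in the medium, so none is lost in washing or extraction. Blanks remove the medium's contribution, and the remaining signal reflects cell number multiplied by metabolic activity per cell. Cisplatin lowers that signal, and the peptide restores part of it. SB203580 at 10 µM should inhibit p38α and p38β substantially even in serum, removing the route by which the peptide is assumed to act.

One concern is that SB203580 could lower the signal by itself, through toxicity or slower metabolism. To counterfeit a block, that loss would have to be about as large as the peptide's entire rescue. A day at this concentration is generally tolerated by cultured epithelial cells, and solvent is matched, so a small shift is more likely than a loss on that scale.

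The opposite concern is that cisplatin itself activates p38, which can contribute to tubular injury, so the inhibitor might offer some protection of its own. That would leave the combined wells somewhat above cisplatin alone even with the peptide fully blocked. However, much of that benefit in the kidney involves inflammatory amplification, which is limited in a 24-hour monolayer, while platinum uptake and DNA damage continue. Wells containing cisplatin and SB203580 without peptide would measure any offset in either direction.

The wells given cisplatin, peptide and SB203580 should therefore read about the same as those given cisplatin alone, and clearly below those given cisplatin and peptide. Their closest match should be cisplatin plus SB203580. With U0126, the peptide's protection should persist.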